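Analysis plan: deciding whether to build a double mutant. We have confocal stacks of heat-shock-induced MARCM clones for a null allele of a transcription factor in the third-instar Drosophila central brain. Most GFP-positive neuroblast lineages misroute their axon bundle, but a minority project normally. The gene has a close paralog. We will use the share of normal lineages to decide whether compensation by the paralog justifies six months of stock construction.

Genotype here rests on GFP alone, in central brain neuroblasts, which can heritably silence intact tub-GAL80. The resulting lineages are labeled but heterozygous, so they would mimic compensation. We will therefore stain new clones for the transcription factor, call genotypes blind to projection, and score only verified mutants, reporting how many fail. We will also divide neuroblast clones per lobe in unshocked siblings by the count in induced larvae to estimate the false fraction. If this roughly matches the normal share, and verified mutants all misroute, these data give no reason to build the double mutant.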